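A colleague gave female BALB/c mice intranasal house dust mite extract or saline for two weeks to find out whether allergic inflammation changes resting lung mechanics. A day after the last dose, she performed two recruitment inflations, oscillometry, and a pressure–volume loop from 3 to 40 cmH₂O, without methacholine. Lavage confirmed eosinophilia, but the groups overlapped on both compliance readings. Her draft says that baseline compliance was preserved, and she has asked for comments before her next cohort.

The draft claims more than these maneuvers can show. In this model, expect compliance to be about 3% lower by oscillometry and 6% lower by partial loops, yet about 35% lower by a full-range loop from degassed lungs. Reaching 40 cmH₂O does not make her loop equivalent. Degassing probably matters because it gives all lungs the same starting air volume, which a common starting pressure cannot ensure. Her recruitment inflations may also have masked abnormalities.

For now, she should write, "Oscillometry and partial loops detected no difference, and a substantial full-range deficit remains possible." Even a tight confidence interval for Crs would not change that wording.

The next cohort should have full-range compliance, C, as its primary outcome.

1. Schedule measurements one to three days after the last dose, since about half the deficit is gone by day ten. Around four mice per group may suffice, but that estimate rests on one laboratory and needs checking against her own variability.
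2. Complete oscillometry and partial loops first, because the animal will not survive degassing.
3. Maintain deep anesthesia, ventilate with pure oxygen for about five minutes, and close the airway for about five minutes. Confirm these times against the instrument's settings.
4. Inflate slowly to 40 cmH₂O and record the delivered volume as total lung capacity (TLC).
5. Deflate to −10 cmH₂O. The air left is residual volume (RV), and TLC − RV is vital capacity.
6. Calculate C = ΔV/ΔP on the straight part of the deflation limb, around 3–7 cmH₂O, with one window for all mice.
7. Express the deflation volume at 10 cmH₂O as a percentage of TLC.
8. Check for leaks and incomplete degassing. TLC should be roughly a quarter lower after exposure, and C should fall as eosinophils rise.

She should name the maneuver beside every value. A lower C could reflect fluid in the airspaces, so it would not establish stiffer tissue or remodeling, and it does not measure hyperresponsiveness.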